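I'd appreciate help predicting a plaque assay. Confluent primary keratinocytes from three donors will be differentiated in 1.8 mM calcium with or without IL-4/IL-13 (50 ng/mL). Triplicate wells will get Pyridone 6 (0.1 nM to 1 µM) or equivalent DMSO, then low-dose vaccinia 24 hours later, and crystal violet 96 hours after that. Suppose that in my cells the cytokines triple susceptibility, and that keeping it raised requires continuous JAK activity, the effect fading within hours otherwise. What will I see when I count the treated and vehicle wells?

IL-4 and IL-13 signal through JAKs to STAT6, and Pyridone 6 inhibits the whole JAK family. Since your phenotype fades within hours without that signalling, 24 hours of pretreatment is ample to reverse it before the virus arrives. The compound inhibits purified JAKs at low nanomolar concentrations, but cells usually need roughly tens to hundreds of nanomolar.

Sick host cells could also give fewer plaques, but confluent, differentiated keratinocytes should tolerate this range, and reversal should begin well below your top dose. Appreciable toxicity would also show as thinned crystal violet staining and falling counts in the inhibitor wells without cytokines, so it is unlikely to pass for specific reversal.

With DMSO, expect about three times as many plaques in cytokine-treated wells as in those without cytokines. Pyridone 6 should do little at 0.1–1 nM, then reduce that excess progressively. By roughly 100 nM to 1 µM, cytokine-treated counts should approach the no-cytokine baseline, about a third of their vehicle value, while wells without cytokines change little.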